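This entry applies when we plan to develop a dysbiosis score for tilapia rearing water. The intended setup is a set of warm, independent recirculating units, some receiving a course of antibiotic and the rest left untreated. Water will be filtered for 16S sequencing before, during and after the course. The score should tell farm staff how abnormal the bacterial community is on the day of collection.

1. Use at least four treated and four control units, and freeze filters from extra dates. In cool, rapidly flushed carp tanks, a low-dose shift can take two weeks to emerge and largely fades within a week of stopping, so dosing dates can misdescribe the water. Will recirculating units clear as quickly? Our best guess is that they will differ, which makes the spare dates useful.

2. Sequence baseline, the final dosing day and one week afterwards first. These show which other filters are worth sequencing.

3. At equal read depth, compare treated-to-control Bray–Curtis distances with control-to-control distances on each date. This separates treatment from ordinary drift.

4. Check affected taxa too, since some can stay depleted after the overall difference fades.

5. Using training units only, try labelling post-treatment water "recovering" where either difference persists, and otherwise "no detectable disturbance". Record dosing separately, because it answers another question.

6. Build the first score with confirmed end-of-course positives, and withhold early and post-treatment samples until they have been checked.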